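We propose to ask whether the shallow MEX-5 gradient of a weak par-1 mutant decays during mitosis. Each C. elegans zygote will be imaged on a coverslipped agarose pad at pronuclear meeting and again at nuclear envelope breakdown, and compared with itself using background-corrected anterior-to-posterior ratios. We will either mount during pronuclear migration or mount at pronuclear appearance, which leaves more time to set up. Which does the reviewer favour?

Differences in reporter expression would be the standard criticism, but ratios compared within an embryo answer it. My concern is that one option applies a physical constraint while a pattern is being built, in a study of how well it lasts. A system with little margin may build differently under conditions that an intact one tolerates, perhaps because it cannot compensate.

Mounting at pronuclear appearance compresses zygotes during polarity establishment, which can produce variability in at least one par-1 mutant. Any effect on decay is unknown, but you could attribute to faulty maintenance something the pad did earlier.

I favour the first option, with polarization taking place inside the mother. State that the maternal pronucleus must already be migrating when the coverslip is lowered, as judged immediately and before any fluorescence is seen. A criterion of two unmet pronuclei would let younger embryos through. Exclude those and any uncertain cases, in controls too, and recover your setup time by preparing the microscope and pad before dissecting.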